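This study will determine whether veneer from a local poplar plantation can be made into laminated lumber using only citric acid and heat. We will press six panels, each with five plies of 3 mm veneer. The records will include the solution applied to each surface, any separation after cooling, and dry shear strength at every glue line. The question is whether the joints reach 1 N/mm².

Bonding in these panels depends on how the joint is coated: treated poplar bonds well to untreated poplar, while two equally treated faces delaminate severely. The latter is only a brief observation, and whether placement or total acid is responsible remains unknown. Coating both sides could therefore misrepresent good veneer. We will apply about 134 g/m² of 50% solution to one marked face per joint, and check trial panels for delamination and dry shear. Any separation will prompt a check for flipped sheets. The verdict will rest on joints with exactly one treated face.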